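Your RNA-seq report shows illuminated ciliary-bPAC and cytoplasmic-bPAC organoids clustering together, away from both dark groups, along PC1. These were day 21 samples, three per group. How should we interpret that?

The largest source of variation is associated with illumination and shared by both constructs. If illumination lasted many days, a common cAMP response is likeliest, because sustained, strong cytoplasmic bPAC activity can suppress Hedgehog signalling and dorsalise organoids much as ciliary bPAC does. The cytoplasmic line therefore cannot be assumed to be a negative control. Light or heat itself could also cause the shift, and these four groups cannot cleanly separate that from cAMP. The clustering does not rule out a cilium-specific effect, which could involve too few genes to drive PC1.

I would check the following:

1. Confirm that light and dark samples were not grown, extracted or sequenced in separate batches, and that PC1 does not track RNA quality.
2. Inspect the PC1 loadings. PDE4D, CREM and NR4A1 suggest cAMP, HSPA1A suggests heat, and HMOX1 and NQO1 suggest oxidative stress. FOS alone is ambiguous.
3. Fit construct, light and their interaction in DESeq2, adding batch if applicable. The interaction directly tests whether the constructs respond differently.
4. Examine later PCs and a predefined set including GLI1, PTCH1, HHIP, NKX2-1 and PAX6. Lower Hedgehog targets in both illuminated groups would support shared dorsalisation. With three per group, a nonsignificant interaction is weak evidence of equivalence.

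The most useful next experiment is qPCR on parental or inactive-bPAC organoids in light and dark. If they show the same shift, reduce the light dose and improve cooling. If they do not, shared cAMP signalling is likely, so lower expression or illumination and sample earlier, before changes in cell composition obscure the direct response.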